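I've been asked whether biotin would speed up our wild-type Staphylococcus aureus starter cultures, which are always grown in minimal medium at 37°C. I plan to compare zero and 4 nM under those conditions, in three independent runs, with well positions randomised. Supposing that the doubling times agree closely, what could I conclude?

Edge effects would be most people's worry, but randomisation keeps them from systematically favouring either treatment. More interesting is that I'd be accepting a negative from undemanding conditions, which misleads when real use imposes a load that the test omits. Depleting a cell's export protein, similarly, barely slows transport until cargo is plentiful.

Biotin can indeed help this species at 30°C while doing nothing at 37°C. Findings vary between labs, so anyone growing it cooler should check for themselves. But our starters never grow cooler, and a benefit at 30°C couldn't change this decision. I'll run the comparison at 37°C as planned and, if the times agree, conclude that adding biotin won't usefully speed these starters.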